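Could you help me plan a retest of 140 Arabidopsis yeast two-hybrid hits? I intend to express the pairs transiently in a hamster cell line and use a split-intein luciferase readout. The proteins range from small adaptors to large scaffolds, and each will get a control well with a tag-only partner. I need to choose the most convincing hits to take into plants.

The most useful addition is a set of pairs you expect to fail. Reshuffle your baits and preys into dozens of implausible combinations and run them beside the hits. Multiply each pair's two tag-only readings to get X, and make sure the reshuffled set reaches the lowest and highest X among the hits.

People normally report signal divided by X. In transiently transfected HEK 293T cells, though, background climbs only about fivefold when X climbs tenfold, so that ratio sends high-X pairs too far down the list. My suspicion is that the background comes from intein halves finding each other unaided. I'd bet on a shallow climb in hamster cells too, and your plates will tell you.

Regress log signal on log X for the reshuffled set, giving intercept α and slope β. Each hit then scores log signal − α − β·log X. Keep a few reshuffled pairs out of the regression and confirm that their scores show no trend with X. If β comes out close to one, the ordinary ratio will do. Otherwise, take the highest scorers into plants.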